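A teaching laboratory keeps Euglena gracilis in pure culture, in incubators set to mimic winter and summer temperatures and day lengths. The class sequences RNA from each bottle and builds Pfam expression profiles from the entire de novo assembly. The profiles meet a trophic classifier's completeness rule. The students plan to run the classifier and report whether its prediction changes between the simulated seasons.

Question 1: When can a reference database manufacture a seasonal trophic switch?

It can when species are binned from community RNA, because transcripts without close references seem unexpressed. Such calls need rebinning with another database and checking against pathway expression.

Question 2: Could that happen here?

No. Each bottle holds only Euglena, and the whole assembly is used, so nothing is lost through species binning.

Question 3: What should the class do?

They should follow their plan, using the model's selected features and training scaler, and report the calls as predictions.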